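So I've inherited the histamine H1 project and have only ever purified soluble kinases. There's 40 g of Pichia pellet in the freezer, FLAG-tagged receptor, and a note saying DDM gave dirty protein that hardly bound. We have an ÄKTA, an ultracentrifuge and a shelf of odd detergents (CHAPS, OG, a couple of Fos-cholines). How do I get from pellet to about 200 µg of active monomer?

I'd retry DDM with cholesteryl hemisuccinate (CHS) and a ligand, since H1 readily loses activity without stabilisers. Leave the shelf detergents for now: on their own, Fos-cholines and OG tend to inactivate GPCRs, and CHAPS disperses them poorly.

Pilot with 5 g, keeping everything cold.

- Break cells with glass beads in 50 mM HEPES pH 7.5, 150 mM NaCl and protease inhibitors. Clear at 3,000 g, pellet membranes at 100,000 g for an hour, and wash twice with 1 M NaCl to remove contaminants.
- Measure tritiated mepyramine binding. You need about 4 nmol for 200 µg, so roughly 20 nmol across the whole pellet allows for losses. Much less means growing more or improving expression.
- Solubilise at 5 mg/mL protein for two hours in 1% DDM/0.2% CHS, 500 mM NaCl, 10% glycerol and 10 µM mepyramine, then ultracentrifuge again.
- Batch bind to anti-FLAG resin without DTT, wash with 20 volumes containing 0.05% DDM/0.01% CHS, and elute with 0.2 mg/mL FLAG peptide. Keep ligand present throughout.
- Concentrate gently (100 kDa cutoff) and run Superdex 200 in the same detergent. Micelles make the monomer look like 100 to 150 kDa.

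If activity fades, try LMNG/CHS. Doxepin also stabilises well but is hard to wash out. Remove free ligand before assaying, and don't boil gel samples, because the receptor aggregates.

If neither detergent gives active monomer, try extracting in 0.25% Fos-choline-14/0.1% CHAPS and purifying in 0.1% of each, with CHS and ligand. A little CHAPS can preserve binding, while a large excess favours oligomers. This may not suit H1, so check the monomer's binding per milligram.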